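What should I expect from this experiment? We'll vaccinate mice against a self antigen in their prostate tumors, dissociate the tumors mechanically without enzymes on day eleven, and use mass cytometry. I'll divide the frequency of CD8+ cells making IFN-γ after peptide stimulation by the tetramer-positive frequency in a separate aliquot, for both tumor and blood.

Enzymatic clipping of surface proteins is the usual worry, but you use no enzymes.

However, your total relies on altered cells keeping a surface signal, and those that lose it drop out. Microglia that develop without the actin regulator Arp2/3 can lose much of their sorting marker, for unknown reasons, so routine gates risk excluding the most changed.

Tetramer binding could be your weak point. In vaccinated mouse melanoma, it can miss impaired cells that still make IFN-γ, probably owing to sparse or low-affinity receptors. I suspect your tumor ratio will be misleadingly high, perhaps above one.

Don't call it a functional fraction. Plot both frequencies, and check for a tetramer shortfall in tumor but not blood. To measure impairment, dilute peptide tenfold from 1 µg/mL, and compare tumor with spleen for normalized sensitivity, IFN-γ per responder and CD107a.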